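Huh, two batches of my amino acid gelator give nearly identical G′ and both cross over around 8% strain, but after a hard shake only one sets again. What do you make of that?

My best bet is that the batches differ in how readily their fibres regrow, probably through a small difference in purity or salt content. G′ and crossover strain describe the intact network and how it yields, so matching values need not mean matching recovery.

I would check these in order:

1. Composition may differ. Residual acid, base, salt or solvent can change solubility and nucleation. Compare gel pH if aqueous, plus NMR and HPLC of the solids, then match the pH or purify and dry both identically.
2. Preparation history may differ. Cooling rate and age can produce coarser, more crystalline fibres that reconnect poorly. Fully dissolve both and set them side by side. If both now heal, standardise that procedure.
3. The shakes may not have been equivalent. Give fresh samples of each batch 100% or about 700% strain for a minute, then follow G′ at about 0.1% for an hour at the same temperature. Much of a fibre network may survive 100% even though the gel flows, so both could heal there and differ only at the higher strain, which is closer to a hard shake. Check for slip or ejected sample if recovery is poor. Leave shaken vials overnight too, since one may simply be slow.

The quickest first test is to heat and cool the failed vial, if your gel sets thermally. If it gels but again fails after shaking, suspect composition. Crystals under a polarising microscope would suggest that shaking triggers crystallisation.

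Keep some of each batch unpurified, because the one that heals may be the less pure one, with an impurity holding off crystallisation.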